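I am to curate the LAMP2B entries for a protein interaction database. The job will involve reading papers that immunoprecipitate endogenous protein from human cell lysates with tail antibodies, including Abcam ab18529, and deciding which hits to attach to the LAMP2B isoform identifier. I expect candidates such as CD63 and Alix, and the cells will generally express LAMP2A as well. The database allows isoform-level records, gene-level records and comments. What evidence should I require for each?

An eluate obtained with ab18529 can contain substantial LAMP2A, despite the LAMP2B label on the tube. CD63 and Alix co-precipitate with LAMP2A and appear weakly in that antibody's pulldowns. If I copy the authors' bait name into the isoform field, I risk giving LAMP2B partners it has not earned. The behaviour is established for one cell line and need not hold for every lot or cell type, so I should judge each experiment on its controls.

First, I will record the antibody, lot, cells and lysis conditions. Detergent-free captures of whole endosomes go in a separate pile, as they support relative enrichment and do not identify binding partners.

Second, I will look for the decisive evidence, which is a LAMP2A-specific blot of the anti-LAMP2B eluate. I want anti-LAMP2B, anti-LAMP2A and matched IgG pulldowns from equal amounts of lysate, with the input and each eluate probed for LAMP2A and the candidate. A pan-LAMP2 blot does not count, since either isoform would produce the band.

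Third, I will mark the capture as mixed wherever LAMP2A exceeds IgG background. Where the blot is missing, I will mark it as unchecked and ask the authors for it. Hits that are faint with anti-LAMP2B and strong with anti-LAMP2A get the closest scrutiny.

Fourth, for mixed captures I will look for a repeat in cells lacking just LAMP2A, which seems the most promising follow-up to request. LAMP2B and the candidate must still be in the input. If the candidate remains above background, I can record that its recovery does not require LAMP2A.

I will reserve the LAMP2B identifier for hits with clean capture or that genetic support. Unchecked hits stay at gene level. So do shared hits from mixed captures, with the comment that they co-precipitate with an anti-LAMP2B antibody that also recovers LAMP2A.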